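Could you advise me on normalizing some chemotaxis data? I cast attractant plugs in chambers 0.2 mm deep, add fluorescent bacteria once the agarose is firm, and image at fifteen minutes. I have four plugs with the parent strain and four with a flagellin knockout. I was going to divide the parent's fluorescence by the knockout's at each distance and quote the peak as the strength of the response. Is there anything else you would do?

Non-swimmers loaded around a plug can leave an essentially empty band beside it, reaching bulk density only farther out. Your peak could therefore be signal divided by background. The likely, though untested, cause is undisplaced liquid that only swimmers cross quickly.

Use the parent with buffer plugs and a swimming receptor mutant with attractant plugs as references, also at fifteen minutes. Subtract background, measure 10 µm bands from the gel boundary, normalize to each plateau, and divide by these references, omitting nearly empty bands. An immediate knockout gap around buffer would support a loading effect.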